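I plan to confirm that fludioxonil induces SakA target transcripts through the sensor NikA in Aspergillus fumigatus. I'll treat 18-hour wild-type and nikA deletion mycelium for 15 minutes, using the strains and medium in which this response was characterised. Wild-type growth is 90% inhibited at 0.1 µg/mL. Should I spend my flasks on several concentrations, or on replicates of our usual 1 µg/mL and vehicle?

**Best answer:** Deleting one input and reading the final output can mislead if something else sustains that output. A lipid anchor, for example, can hold a poorly assembling lamin protein at the nuclear rim, making it look normal.

Here, the alternative input needs a large excess of drug. At about a hundred times the 90% inhibitory concentration, the resistant mutant partly responds, and NikA looks less important than it is.

Your dose is only ten times that concentration, where induction under these conditions requires NikA. Choose the replicates. Compare each strain at 1 µg/mL with its own vehicle control, and expect induction in wild type alone.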